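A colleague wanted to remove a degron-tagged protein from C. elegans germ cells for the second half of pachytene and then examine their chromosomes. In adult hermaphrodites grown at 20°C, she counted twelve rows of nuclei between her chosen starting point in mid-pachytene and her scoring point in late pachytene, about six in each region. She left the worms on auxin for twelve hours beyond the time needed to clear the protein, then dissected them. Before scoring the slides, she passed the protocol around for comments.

Lengthen the exposure to about 18 hours, plus the clearance time. Twelve hours for twelve rows assumes one row per hour, an average from nucleotide labeling that hides how nuclei slow during prophase. They leave the transition zone at about 1.2 rows per hour, drop to 0.79 in mid-pachytene, and manage only 0.57 in late pachytene.

To set the time, count back from the end of pachytene, where rows narrow to two nuclei. Treat the last 12 rows as late pachytene and the eight before them as mid-pachytene. Divide the rows crossed in each region by its rate and add the results. Here, 6 ÷ 0.79 + 6 ÷ 0.57 is about 18 hours.

The nuclei on the existing slides spent most of the intended mid-pachytene stretch with the protein still present, so normal chromosomes would not show that it is dispensable there.

These rates rest on limited data. She can check them by photoconverting a narrow band of Dendra2-tagged histone and measuring its travel over ten hours, or else bracket the exposure by a few hours.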